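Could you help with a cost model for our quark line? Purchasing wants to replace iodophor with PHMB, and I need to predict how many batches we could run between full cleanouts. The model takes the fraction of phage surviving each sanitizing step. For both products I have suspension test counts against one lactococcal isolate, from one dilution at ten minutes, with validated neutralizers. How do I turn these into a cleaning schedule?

First establish whether you have a survival fraction for PHMB at all. It can bundle live phages so that many register as one plaque, which would make your schedule too relaxed. Neutralizer controls never expose phage to working sanitizer and cannot detect this.

1. Repeat the test three times with 1% whey, a water control and at least 10⁷ plaque-forming units per mL. Neutralize samples 50-fold at 0, 2, 10, 20 and 30 minutes, handling them identically.
2. Plate the whole tenfold series and compute every titer as plaques × 50 ÷ (mL plated × dilution).
3. Look for dilutions that contradict each other and titers that recover beyond control scatter. This step decides whether modeling can proceed.
4. If either recurs, enter no PHMB kill value. The highest well-supported titer from ten minutes on is a floor on survival, so it can rule a schedule out but cannot justify one.
5. If neither recurs, use treated ÷ control provisionally, and request electron microscopy, since stable bundles could go unnoticed.

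The ordinary ratio is adequate for iodophor. Test additional isolates before switching, as their tolerance can differ by several logs.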